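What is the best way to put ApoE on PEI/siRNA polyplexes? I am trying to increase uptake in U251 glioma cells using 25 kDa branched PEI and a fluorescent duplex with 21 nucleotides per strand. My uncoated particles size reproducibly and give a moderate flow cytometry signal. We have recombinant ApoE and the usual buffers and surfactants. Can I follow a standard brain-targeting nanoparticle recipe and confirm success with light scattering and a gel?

Skip the polysorbate 80 precoat that those recipes often use. It suits solid nanoparticles, but with polyplexes it can remove essentially all uptake. Your proposed checks would mislead you, because inactive particles can retain normal size and charge and bind more ApoE. Lowering the concentration is no dependable fix, since that can destabilize PEI complexes. Use this procedure instead.

1. Calculate PEI mass in pg as pmol siRNA × nucleotides per duplex × N/P ratio × 43. For one well at N/P 7, that is 50 × 42 × 7 × 43, or about 0.63 µg.
2. Add the PEI to the siRNA in 10 mM HEPES, pH 7.2, and leave it for 30 minutes.
3. Add ApoE directly to 12.5 µg/mL and leave it for one hour at room temperature. This amount is unoptimized, so vary it and follow uptake.
4. Dose a 24-well plate at 50 pmol siRNA per well for 24 hours in serum-free medium. Include free siRNA and uncoated polyplexes at the same volume.
5. Quench surface-bound dye with trypan blue, then run flow cytometry. Measure knockdown in parallel wells.
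6. To assess binding, pellet a separate batch twice at 12,500 g for 10 minutes and run SDS-PAGE next to an ApoE standard.

Let step 5 choose your formulation. With PEI, expect perhaps a tenth or a fifth more uptake, possibly without a Coomassie band or meaningful silencing. A strongly hydrophobic polymer can hold ApoE better and gain half again or more in uptake, with a smaller improvement in knockdown.

Support for this is limited to a couple of polymers, one surfactant and one cell line. If you try another surfactant, test its effect on uptake without ApoE first. Receptor involvement is also unconfirmed, so compete with receptor-associated protein before calling the uptake targeted.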